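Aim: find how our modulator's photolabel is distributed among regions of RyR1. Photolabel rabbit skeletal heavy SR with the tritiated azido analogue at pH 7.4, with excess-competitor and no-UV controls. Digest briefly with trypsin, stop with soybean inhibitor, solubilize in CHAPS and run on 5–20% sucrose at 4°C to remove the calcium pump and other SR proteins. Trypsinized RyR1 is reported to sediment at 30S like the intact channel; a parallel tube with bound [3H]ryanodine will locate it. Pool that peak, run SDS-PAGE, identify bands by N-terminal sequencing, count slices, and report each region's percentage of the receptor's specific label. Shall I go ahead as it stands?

My percentages will mean what I claim only if the label in the final gel represents the label that was on the intact receptor, so I need to follow where it could go. Dissociation during the long spin doesn't worry me, because the photoadduct is covalent, and the competitor and no-UV samples account for nonspecific and unreacted ligand. Contamination by the calcium pump is also unlikely to matter, since it and its fragments should sediment far behind a 30S particle in CHAPS.

Could I misassign bands? N-terminal sequencing gives me each starting point, and apparent mass gives an approximate end. The fragment carrying the native amino terminus may be blocked, and partial products will overlap, but at the resolution of broad regions I can manage both.

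What I have assumed is that sedimenting at 30S means nothing has left. The tetramer exceeds two megadaltons, and it could shed ten kilodaltons from every subunit without a shift I would notice. Ryanodine binds in the pore, so that marker says nothing about the periphery. Trypsin attacks exposed, flexible segments, and two nearby cuts could release a short peptide carrying much of my label. It would stay at the top of the gradient among free ligand and pump fragments, which I discard. Even a retained peptide could run off the gel. The surviving bands would still be competable and would still sum to a hundred percent, possibly making a minor site look dominant. I can't say this will happen, but nothing in my design would reveal it.

I'll therefore go ahead with one addition. I'll split the labelled membranes before trypsin, carry an undigested portion and its competitor control through the same gradient and gel, and use the specific counts in intact RyR1, adjusted for receptor recovery, as my denominator. Any shortfall in the summed fragments will be reported as unassigned label. With that accounting, I'm fairly confident the percentages will describe the whole receptor.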